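Dear student,

"These neurons promote sleep" is an easy conclusion when mice sleep less after the cells are silenced with ivermectin. It can be quite wrong, because high doses cause wakefulness even in animals lacking the engineered silencing channel. Comparing drug with vehicle captures every route from drug to outcome, including those nobody intended.

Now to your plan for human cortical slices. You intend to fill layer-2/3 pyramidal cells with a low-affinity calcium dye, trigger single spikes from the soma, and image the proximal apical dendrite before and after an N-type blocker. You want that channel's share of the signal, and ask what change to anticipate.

Your comparison also gathers up every route. Lost N-type influx is the intended one, like the silencing, while any change in spike shape acts separately on calcium, like ivermectin's own effect on sleep. The match has a limit: spike changes can follow from perfectly selective block, so adjusting the dose won't necessarily separate them.

In mouse layer-5 proximal dendrites, N-type block can deprive BK potassium channels of activation, widen the spike and raise calcium by about a quarter, hiding the channel's contribution. ML218 plus NNC 55-0396 can shrink the spike, probably overstating T-type entry. Laboratories' results are mixed, however. Your human cells may well show a fall of around 30%, though that evidence is very thin and lacks local voltage measurements.

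Whichever direction you see, image the spike at the calcium site under identical drug delivery, aiming for eight to ten cells. Should it widen early or calcium rise, give 1 μM iberiotoxin to block BK, then measure the N-type blocker's further effect. Without those voltage recordings, describe your result only as a drug-sensitive fraction.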